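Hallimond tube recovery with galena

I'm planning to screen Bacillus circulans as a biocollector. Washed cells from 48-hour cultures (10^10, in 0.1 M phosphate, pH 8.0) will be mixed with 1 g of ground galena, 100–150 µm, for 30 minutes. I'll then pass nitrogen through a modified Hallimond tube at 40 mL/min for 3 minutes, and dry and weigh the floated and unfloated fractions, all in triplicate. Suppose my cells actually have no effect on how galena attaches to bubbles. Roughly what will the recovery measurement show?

You should see low recovery, with most of the galena remaining at the bottom of the tube. As a rough estimate, expect a few percent to about 20%, or tens of milligrams up to 0.2 g, depending on how the mineral was ground and stored.

With inactive cells, particles can reach the floated fraction only by mechanical carryover or through their own hydrophobicity. Carryover will be slight. Galena has a density of about 7.5 g/cm³, so grains of 100–150 µm settle at a few centimetres per second, and a gentle flow totalling 120 mL of nitrogen will lift few that are not attached to bubbles. Fresh or mildly oxidized galena can float somewhat without a collector, but half an hour in aerated solution at pH 8 tends to leave hydrophilic oxidation products on its surface.

Could the buffer itself float the mineral and make the cells look effective? At 0.1 M there is ample phosphate to react with the surface, but it would have to make that surface more water-repellent. Phosphate has no hydrophobic group, and it converts oxidized lead sites to insoluble, hydrophilic lead phosphate, which depresses galena. Dissolved salt can help flotation a little by limiting bubble coalescence, but that is unlikely to raise coarse, dense, wetted grains.

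Your triplicates should therefore show a small background recovery, well below what an effective collector would give.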